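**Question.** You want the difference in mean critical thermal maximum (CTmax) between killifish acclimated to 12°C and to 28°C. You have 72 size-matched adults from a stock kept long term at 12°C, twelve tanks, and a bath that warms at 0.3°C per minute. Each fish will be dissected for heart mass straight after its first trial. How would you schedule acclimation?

**Model answer.** Body size is the obvious concern, but the fish are already matched for it.

A subtler one is that a standard test can register conditions that came before the intended treatment, because physiological states outlast their causes. Seedlings kept waiting in assay wells, for example, later show weaker daily rhythms, for unknown reasons. In killifish tested warm and then cooled for four weeks, CTmax remains about 1°C too high, which shrinks the apparent effect of acclimation.

That error requires a warm spell before the cold measurement. Here, dissection means that each fish receives only one treatment, and the cold group comes from cold stock, so the ordinary parallel design is sound.

Assign the fish randomly to six tanks per temperature, bring the warm tanks gradually to 28°C, and give both groups about four weeks. Test them over the same days and compare the means, treating tanks as the replicates.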